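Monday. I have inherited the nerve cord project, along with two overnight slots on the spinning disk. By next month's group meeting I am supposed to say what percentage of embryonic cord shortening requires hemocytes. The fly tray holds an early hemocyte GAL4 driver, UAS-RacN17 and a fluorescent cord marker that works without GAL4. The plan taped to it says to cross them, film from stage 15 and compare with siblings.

If I just run that cross, my percentage will come out too high. RacN17 strands the cells in the head, and they go on laying down collagen IV there. Such embryos get herniated guts and distorted cords, and condense less than embryos with no hemocytes. I would be counting that injury as a requirement.

So I need the cells gone. I'll order a serpent allele that prevents their formation and bring in the cord marker, with a marked balancer to identify siblings. Driving hid could work, but I'd have to validate the killing.

A bare cord won't prove removal, so I'll stain whole embryos at stages 13–14 and later, and search the heads. Any herniated or kinked specimens get tallied and analyzed separately.

Then I'll film for twelve hours, divide length lost by starting length to get S, and report 1 − S(mutant)/S(sibling) at matched ages.

Evidence for the trapping artifact is limited, so my second slot can put RacN17 beside the mutant to check it.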